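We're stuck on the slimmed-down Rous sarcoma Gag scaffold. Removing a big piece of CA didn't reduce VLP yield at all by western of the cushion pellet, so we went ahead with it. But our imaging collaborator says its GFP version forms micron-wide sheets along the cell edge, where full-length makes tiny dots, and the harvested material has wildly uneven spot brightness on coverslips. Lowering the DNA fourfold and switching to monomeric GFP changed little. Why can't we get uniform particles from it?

The scaffold may not be making true VLPs at all. CA builds the curved lattice, and without it Gag can pile up in membrane sheets, probably shedding fragments that pellet like particles. Your western can therefore look normal despite failed assembly. Your DNA and GFP tests argue against overexpression or tag dimerisation.

To confirm the cause, fix cells expressing untagged deletion or full-length Gag at about 48 hours for thin-section EM. Broad, dense patches without spherical buds suggest defective assembly. Image the pellets too, since sections can miss rare or irregular particles. If both constructs make regular shells, suspect the fusion and dilute it with untagged protein.

Otherwise, I would try these in order:

1. Restore all of CA, keeping the end of p10 and the spacer peptide, which also shape the lattice. Save space by removing the protease domain, if present, or trimming MA's C-terminal half, while preserving membrane binding and the PPPY motif.
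2. If you need the deletion, co-express full-length Gag at 1:1, 3:1 and 9:1 in its favour. Rescue may be partial, so confirm that both proteins share particles.
3. Fall back on full-length Gag, mixing about one part cargo fusion with four parts untagged.

To compare sizes, run unpelleted, lightly clarified medium on 10 to 30% sucrose velocity gradients. Skip filtration, which hides large particles. Expect a tight full-length peak and a deletion smear, which fractionation would only narrow at considerable cost in yield.

Screen future trims for small puncta and uniform shells by EM before comparing yields.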